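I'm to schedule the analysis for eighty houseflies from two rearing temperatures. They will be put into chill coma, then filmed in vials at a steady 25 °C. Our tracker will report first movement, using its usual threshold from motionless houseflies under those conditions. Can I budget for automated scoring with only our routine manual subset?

A threshold decides an event time here, so a stray signal could pass for behaviour. That recalls heat ramps, where a threshold borrowed from static assays can put last movement too late and inflate the critical thermal maximum, despite scoring static knockdown early. False detections after coma are probably responsible, and the direction of error has to be established for each assay type.

But that reversal involves a last-event endpoint and a calibration carried into different conditions. I want the first movement, at the temperature where the threshold was set. For chill coma recovery, automated and manual scoring show no detectable difference. I'll schedule the automated run with the usual subset from each rearing group, and add no extra time.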